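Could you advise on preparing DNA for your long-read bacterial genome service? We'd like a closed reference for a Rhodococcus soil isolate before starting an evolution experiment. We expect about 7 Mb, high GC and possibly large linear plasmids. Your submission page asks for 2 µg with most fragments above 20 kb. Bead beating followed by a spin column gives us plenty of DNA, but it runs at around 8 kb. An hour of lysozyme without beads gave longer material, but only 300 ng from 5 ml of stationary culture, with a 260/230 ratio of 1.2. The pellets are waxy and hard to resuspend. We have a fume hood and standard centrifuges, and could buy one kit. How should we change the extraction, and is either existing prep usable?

Please make a fresh prep from younger cells using enzymatic lysis. The 8 kb DNA would sequence but may not span the repeats needed for closure, and the lysozyme prep is too scarce and impure. For your one kit, I'd choose a gravity-flow anion exchange column such as Qiagen Genomic-tip 100/G, with its buffers.

- Grow 50 ml in LB or tryptic soy broth with 0.05% Tween 80 to reduce clumping. Add glycine to 1 to 2% for the last two doublings to weaken the wall, and harvest at OD600 0.6 to 0.8.
- Wash in TE, split between two preps to avoid overloading, and freeze and thaw the pellets. Resuspend thoroughly, since vortexing is harmless before lysis.
- Incubate in the kit's first lysis buffer with 10 mg/ml fresh lysozyme and RNase A for at least three hours at 37 °C.
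- Add proteinase K to about 1 mg/ml and the second buffer, then hold at 50 °C for one to two hours. Spin out debris before loading.
- Precipitate the eluate with 0.7 volumes of isopropanol, wash with 70% ethanol, and dissolve overnight in 10 mM Tris, pH 8. Use wide-bore tips.

If the suspension barely clears and yield stays low, extend lysozyme overnight, lyse with 1% SDS and proteinase K at 55 °C, then use CTAB/NaCl and phenol-chloroform extraction in the hood. This also handles polysaccharide-rich lysates that clog columns.

Keep the proteinase K step either way, because Rhodococcus linear plasmids carry covalently attached terminal proteins and can otherwise be lost. Avoid size selection, which can remove small plasmids.

Send at least 2 µg measured by Qubit, with 260/280 near 1.8 and 260/230 around 2.0. Check length by pulsed-field gel or genomic TapeStation, as ordinary gels resolve poorly above 20 kb. Freeze your ancestral stock from this same culture, and save some DNA for short-read polishing so that reference errors don't later look like mutations.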